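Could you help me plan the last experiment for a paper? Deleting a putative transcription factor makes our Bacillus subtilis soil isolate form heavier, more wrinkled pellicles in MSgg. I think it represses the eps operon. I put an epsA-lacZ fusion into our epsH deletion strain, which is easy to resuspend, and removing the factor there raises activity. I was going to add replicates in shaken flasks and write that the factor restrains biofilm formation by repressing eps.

Before adding replicates, put that fusion into your original isolate and the factor mutant with epsH intact. Your claim concerns normal pellicles, so it must rest on that pair. Losing a biosynthetic enzyme can change how a regulator affects the pathway's promoter, sometimes producing an effect that all but disappears when matrix is made. Having the deletion in both strains doesn't protect you, and more replicates won't expose the problem.

There is little evidence on how general this is, and the cause is unsettled. Here is how to find out for your isolate.

1. Grow the two new strains alongside your existing two, with independent replicates. Use standing MSgg cultures, since that is where you see the phenotype.

2. Collect everything in each vessel, homogenize it, and confirm that separate aliquots read alike. Work out Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If the pellicles won't break up, lyse thoroughly and use total lysate protein to normalize all four strains.

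3. Express the effect of losing the factor as a fold change and an absolute difference, once with epsH and once without. Run a two-way ANOVA on log activity and use its interaction term to ask whether the fold changes differ.

4. If both pairs show a similar rise, you can report repression and keep using the convenient strains under these conditions. If only the epsH mutants show it, remake the strains in case you picked up another mutation. If the pattern returns, describe it as background dependent and drop the claim about normal pellicles.

5. Should the intact pair hardly differ, try deletions and reporters for other components, such as TasA and BslA. Your heavy pellicles may need the polysaccharide even though the factor scarcely changes its transcription.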